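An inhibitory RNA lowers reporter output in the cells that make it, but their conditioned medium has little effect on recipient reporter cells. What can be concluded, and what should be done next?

The RNA appears active in the cells that make it, but you have no evidence of useful transfer through the medium under these conditions. That does not show that it isn't secreted. Most likely too little reaches the recipients' cytoplasm, since small RNAs are generally exported and delivered inefficiently.

First, transfect recipients with a synthetic version at about 0.01 to 10 nM to check their sensitivity. In parallel, use RT-qPCR with a standard curve and spike-in to measure the RNA in producers, cleared medium and washed, trypsinized recipients. Include controls without reverse transcriptase to detect plasmid carryover. The results point to different fixes:

- If little is in the medium, export or stability is limiting. Collect for 48 hours from healthy, dense cultures and concentrate 10 to 20 times by ultrafiltration, treating control medium identically.
- If recipients respond only to high transfected doses, the reporter may be too abundant or stable. Use about tenfold less plasmid or a weaker promoter, ideally with destabilized luciferase and perfectly matched sites, and read at 24 and 48 hours.
- If RNA is plentiful in the medium but scarce in recipients, uptake is limiting, so try another recipient line.
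- If sensitive recipients contain the RNA but show no repression, it may be trapped in endosomes. Activity after transfecting RNA extracted from the medium would support a delivery barrier.

Include scrambled RNA and a reporter with mutated target sites throughout, including in the producers, to establish sequence specificity. Wash producers well before collection, because leftover transfection complexes can mimic transfer.

If concentrated medium still fails, compare direct coculture with a 0.4 µm transwell. Repression in both suggests that continuous supply is needed, while repression only in direct coculture suggests contact or very short-range transfer. If neither works with a demonstrably sensitive reporter, it is reasonable to report that the RNA acts cell-autonomously in this system, within your detection limit.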